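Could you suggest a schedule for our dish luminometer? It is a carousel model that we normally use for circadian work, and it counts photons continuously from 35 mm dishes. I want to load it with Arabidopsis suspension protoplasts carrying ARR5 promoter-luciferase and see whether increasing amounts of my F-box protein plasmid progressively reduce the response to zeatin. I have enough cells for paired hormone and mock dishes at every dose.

Most people would first transfect the reporter and candidate, then let the dishes settle overnight. That builds up basal luciferase and buries most of the induction, whichever instrument counts the photons. Begin recording with luciferin about six hours after transfection instead, and add zeatin or mock an hour later.

Also include 1 µg ARR2 plasmid per 200,000 cells at every dose, keeping total DNA constant. Without this B-type regulator, the response is too small to reveal graded inhibition. Compare ten-hour zeatin-minus-mock areas across doses, after checking the timing in your own culture.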